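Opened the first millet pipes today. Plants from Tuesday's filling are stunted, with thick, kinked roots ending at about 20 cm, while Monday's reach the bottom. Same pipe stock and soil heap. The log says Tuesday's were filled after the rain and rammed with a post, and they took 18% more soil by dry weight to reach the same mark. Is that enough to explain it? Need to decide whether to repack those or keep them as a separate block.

Yes, that is enough. An extra 18% in the same volume would take a bulk density of 1.3 to about 1.53 g/cm³, and ramming wet soil leaves even denser layers. Thick, kinked roots are typical of compaction, and there is probably a pan at about 20 cm.

I'd repack and resow. Compaction changes rooting and water supply, so it could alter your treatment responses in ways that blocking won't remove. Keep a few only if that comparison interests you.

Dry the soil until crumbly, sieve it, and pack weighed 5 to 10 cm layers to Monday's dry mass per pipe, correcting for moisture and scratching each surface. Treat the new sowing as its own block with every treatment represented, or resow both sets if plant ages must match.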